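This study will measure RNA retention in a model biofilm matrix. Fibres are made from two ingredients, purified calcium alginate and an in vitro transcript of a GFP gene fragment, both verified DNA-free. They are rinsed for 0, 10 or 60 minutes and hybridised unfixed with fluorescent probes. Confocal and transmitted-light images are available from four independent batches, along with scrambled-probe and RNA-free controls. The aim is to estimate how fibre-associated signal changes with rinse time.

**Sample preparation.** The existing images will be analysed as acquired. In natural P. aeruginosa biofilms, transcripts complexed with extracellular DNA are hidden from probes, and a limited DNase I treatment is needed to reveal them. These fibres contain no DNA, so that source of false negatives is absent and no digestion will be added.

**Measurement.** Fibres will be outlined in the transmitted-light channel so that selection is independent of probe brightness. Mean probe intensity will be measured within each outline, and the mean from matching RNA-free fibres will be subtracted. Scrambled-probe images will be inspected for nonspecific binding. Saturated or unfocused fields will be excluded by someone blind to rinse time.

**Comparison.** Fields will be averaged to give one value per batch and time. Retention will be calculated as corrected intensity at each time divided by corrected intensity at zero minutes in the same batch. We will report individual batch values, means and confidence intervals. A decline will be interpreted as loss of detectable RNA from the fibres.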